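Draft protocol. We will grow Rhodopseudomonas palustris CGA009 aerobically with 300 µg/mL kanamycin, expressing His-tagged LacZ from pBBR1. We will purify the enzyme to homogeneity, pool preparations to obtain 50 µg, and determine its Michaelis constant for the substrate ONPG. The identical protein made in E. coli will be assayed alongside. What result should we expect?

Comments. Host enzymes that might attack the substrate are no concern, since purification removes them.

The culture does carry a burden through repeated division, which favours any survivors that drop it. In this strain, kanamycin holds a pBBR1 red reporter well but leaves the lacZ version below one copy per chromosome. Activity per cell then reads low, which is why gentamicin is the default for expression measurements.

To mislead you, though, those empty cells must enter the calculation. They contribute no LacZ, and the Michaelis constant is a property of the purified molecules. Plasmid loss may reduce yield, but cannot shift that value. Expect the two enzymes to agree within error.

1. Grow with kanamycin as drafted.
2. Purify and pool the enzyme.
3. Measure initial rates across ONPG concentrations at matched pH and temperature, and fit both curves.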